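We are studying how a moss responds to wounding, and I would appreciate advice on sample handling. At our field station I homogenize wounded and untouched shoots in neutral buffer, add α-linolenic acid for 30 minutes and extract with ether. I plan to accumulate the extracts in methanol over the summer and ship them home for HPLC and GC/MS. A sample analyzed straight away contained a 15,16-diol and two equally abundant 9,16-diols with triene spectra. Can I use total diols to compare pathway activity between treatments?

Diols alone may undercount it, and a summer in methanol could add compounds your moss never made. Your pattern suggests a 15,16-epoxytriene. Despite its resemblance to the very short-lived leukotriene A4, part of this epoxide apparently persists through a neutral incubation and ether extraction. In methanol it slowly becomes an equal mixture of two 9-methoxy-16-hydroxy acids, easily mistaken for wound metabolites.

That behavior was deduced from the products of one enzyme system, and your homogenate might hydrolyze everything, so this plan includes a check.

1. Treat every extract as containing epoxide. Limit acidification, remove residual water and evaporate with the heater off.
2. Replace methanol with about 1 mL of dry acetonitrile. Use amber glass, PTFE-lined caps and argon, store at −80°C and ship on dry ice.
3. Before the season, divide a pooled extract for immediate analysis, acetonitrile storage and methanol storage. Sample the stored portions over several weeks. A 1:1 pair increasing only in methanol signals surviving epoxide. The immediate analysis tests the acetonitrile precaution, which so far rests on chemical reasoning.
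4. At home, keep any methanol step in reduction and methylation short, and avoid acidic aqueous eluents.
5. Elute from silica with 0.7% isopropanol in hexane (210 nm), then 5% (270 nm). Any methoxy pair should follow the 13-hydroxide and epoxy alcohols but precede your diols.
6. Confirm peaks as trimethylsilyl derivatives by GC/MS. Expect masses of 410 for adducts and 468 for diols, with C9 fragments after hydrogenation at m/z 201 for adducts and 259 for 9,16-diols.
7. Compare treatments using hydrolysis diols plus any remaining epoxide. For samples already in methanol, include the adducts and identify them as solvent artifacts.

Handle both treatments on the same schedule. Also avoid treating the 9,16-diols alone as proof of an epoxide, since double dioxygenation gives them after reduction.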